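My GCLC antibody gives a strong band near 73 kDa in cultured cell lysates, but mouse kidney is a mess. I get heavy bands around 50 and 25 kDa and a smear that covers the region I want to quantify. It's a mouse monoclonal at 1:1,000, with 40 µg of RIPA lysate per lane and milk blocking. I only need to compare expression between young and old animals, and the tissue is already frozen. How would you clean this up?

Those bands are almost certainly endogenous mouse IgG heavy and light chains, which your anti-mouse secondary detects in blood-containing tissue. I'd switch to a rabbit anti-GCLC, ideally knockout validated, with a secondary cross-adsorbed against mouse IgG. Old kidneys often accumulate more IgG, so this background could bias your comparison.

First, run a strip with secondary only. If the bands and smear persist, the secondary is responsible.

- To keep your monoclonal, use a secondary that prefers native IgG, such as TrueBlot, or conjugate the primary directly to HRP. A light-chain-specific secondary also works, leaving just the 25 kDa band.
- Drop to 10 to 20 µg per lane, since kidney is rich in GCLC. Use fresh reducing agent and heat at 95°C for five minutes, because partly reduced IgG can run near 75 kDa.
- If the smear needs the primary, try 1:3,000 and longer washes. Remake lysates cold with protease inhibitors, sonicate, and spin at 16,000 g for 15 minutes.
- If you can't change antibodies, preclear lysates with protein G beads.

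For quantification, put both ages on each gel beside your cell lysate, check linearity with a dilution series, and normalize to total protein. Sample the same kidney region throughout, since cortex and medulla differ in expression.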